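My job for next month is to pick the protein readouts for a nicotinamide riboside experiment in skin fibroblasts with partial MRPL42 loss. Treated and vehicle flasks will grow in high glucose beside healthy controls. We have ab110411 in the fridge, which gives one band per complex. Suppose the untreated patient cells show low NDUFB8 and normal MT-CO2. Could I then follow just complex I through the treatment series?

I would be dropping a deficient complex. In these cells MT-CO2, the cocktail's sole complex IV marker, looks normal while nuclear-encoded COX4 and enzyme activity are low. I need readouts that register the deficit before I can ask whether a supplement helps. COX4 runs near NDUFB8, so it gets its own membrane, loaded from the same lysates. I'll quantify within the linear range, normalize to total protein and express everything relative to healthy cells. Since one subunit cannot establish function, every treatment arm will get the cocktail, COX4 and a complex IV activity assay.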